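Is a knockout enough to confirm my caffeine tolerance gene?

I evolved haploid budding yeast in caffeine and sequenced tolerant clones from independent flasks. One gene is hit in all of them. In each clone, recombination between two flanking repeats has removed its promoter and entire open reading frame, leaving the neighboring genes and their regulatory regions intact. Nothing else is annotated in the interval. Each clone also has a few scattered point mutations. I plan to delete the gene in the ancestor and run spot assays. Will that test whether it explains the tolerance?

Yes, go ahead with the knockout.

That plan becomes risky when the evolved alleles are lost start codons, early stops or frameshifts. They look like nulls, but the remaining sequence might still yield a product, and a full deletion can behave differently or even oppositely under selection. Those alleles have to be rebuilt exactly. Your clones have no promoter or coding sequence left, so complete loss is something you have already observed.

1. Delete the gene in the unevolved ancestor, keeping within the interval that the evolved clones lost. Confirm both junctions by PCR and check that an internal fragment no longer amplifies. Keep two or three independent transformants.
2. If you leave a marker behind, make a wild-type control that carries the same marker.
3. Grow the ancestor, any marked control, the knockouts and the evolved clones in the same way, and adjust them to equal density.
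4. Spot tenfold dilutions side by side on the medium you selected in, at the same caffeine concentration. Spot a plate without caffeine as well, so that you can separate tolerance from general vigor.
5. Compare the knockouts with the evolved clones. If they match, and both outgrow the control on caffeine, losing the gene is sufficient for the tolerance.
6. For an independent check, backcross an evolved clone to the ancestral background of the opposite mating type. Score the heterozygous diploid for dominance, then dissect tetrads. Two tolerant spores per tetrad point to one locus.
7. Sequence separate pools of about twenty tolerant and twenty sensitive spore clones. The deletion allele should approach 100% in the first and 0% in the second, while unlinked passengers sit near 50% in both.

If the knockout gives only part of the tolerance, use that cross to see which of the scattered mutations also contribute.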